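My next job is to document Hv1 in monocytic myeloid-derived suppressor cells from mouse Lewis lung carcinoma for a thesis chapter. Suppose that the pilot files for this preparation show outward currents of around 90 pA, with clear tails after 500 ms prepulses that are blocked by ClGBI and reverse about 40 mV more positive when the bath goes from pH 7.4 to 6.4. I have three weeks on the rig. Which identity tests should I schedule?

Monocytic cells from this tumor have small Hv1 currents, and their tails can be too faint to give a trustworthy reversal. In that situation I would read leak-corrected ramps near +145 mV, rely on pH-dependent gating plus block, and leave selectivity unmeasured.

My pilot files would already answer that concern. The tails are clear, they respond to the inhibitor, and their reversal follows the bath. Dropping them would throw away evidence about selectivity that gating and block cannot supply.

The shift falls short of the Nernstian 59 mV, but granulocytic cells from this tumor also give about 40 mV per unit. Leftover leak or proton depletion might contribute, though neither explanation is proven, and my choice doesn't depend on the cause.

I will therefore schedule the usual tests. I will record step families for thresholds, follow 500 ms prepulses with a range of tail voltages, and find the zero crossing at each bath pH. Then I will apply 200 µM ClGBI last and report the reversal slope as measured, alongside gating and block.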